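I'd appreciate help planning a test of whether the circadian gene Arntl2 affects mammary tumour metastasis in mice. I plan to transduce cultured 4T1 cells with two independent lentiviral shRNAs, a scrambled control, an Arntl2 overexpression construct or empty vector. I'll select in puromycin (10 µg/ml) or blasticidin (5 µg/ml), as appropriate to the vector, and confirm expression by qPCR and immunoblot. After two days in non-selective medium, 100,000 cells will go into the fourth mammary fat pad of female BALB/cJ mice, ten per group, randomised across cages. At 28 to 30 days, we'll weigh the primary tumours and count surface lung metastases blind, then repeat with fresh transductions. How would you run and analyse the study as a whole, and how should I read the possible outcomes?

An orthotopic metastasis assay relies on cells that grow in the host and complete the journey from mammary gland to lung. The 4T1 line has both properties. It came from a spontaneous BALB/c mammary tumour, grows in these immunocompetent mice and normally produces lung nodules within four weeks.

Adaptation to culture could have changed how the cells use Arntl2. To create a false effect within this experiment, however, selection would have to differ between constructs and their controls. Shared parental cells, polyclonal pools, matched antibiotics and fresh transductions make that unlikely. Reversal in spontaneous tumours would require substantially different regulatory wiring, which nothing here suggests. This limits generalisation without undermining the test.

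A more immediate concern is that smaller primary tumours may seed fewer metastases. A large growth difference could explain a lung difference, but the planned tumour weights will reveal it.

The study can proceed as designed, with matched passage and viability, regular calliper measurements and predefined humane endpoints. Each shRNA should be compared with scrambled control, and overexpression with empty vector. Lung counts suit negative binomial regression with experiment as a block, reported as count ratios with confidence intervals, both with and without adjustment for tumour weight. Tumour weight should also be analysed separately, and Arntl2 expression checked in the harvested tumours.

Fewer metastases with both shRNAs and more with overexpression, at similar tumour weights, would show that Arntl2 promotes metastasis in this model. The reverse would indicate suppression. Parallel changes in weight and counts could reflect growth alone. An effect of knockdown without one of overexpression suggests that endogenous levels already suffice, whereas an effect of only one shRNA, despite similar knockdown, suggests off-target activity. No change despite sustained manipulation argues against a large effect in 4T1.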